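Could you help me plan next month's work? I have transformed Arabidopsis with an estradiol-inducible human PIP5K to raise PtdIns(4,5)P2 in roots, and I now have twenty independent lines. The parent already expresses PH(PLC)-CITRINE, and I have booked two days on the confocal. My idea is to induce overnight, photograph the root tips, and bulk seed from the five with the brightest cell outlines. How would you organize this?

Keep all twenty until you have lipid data. That reporter may stay in the cytosol even when the kinase makes abundant product, so choosing bright outlines could cost you your best plants.

First, arrange ³²P labeling with thin-layer chromatography, or phosphoinositide mass spectrometry, for every line and the parent. Run induced and mock samples in triplicate. Next, bulk lines with normal mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio consistently increase more than the parent's. Finally, introduce PH(FAPP1) in another color. Its departure from the plasma membrane indicates PtdIns4P consumption and corroborates your choice.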